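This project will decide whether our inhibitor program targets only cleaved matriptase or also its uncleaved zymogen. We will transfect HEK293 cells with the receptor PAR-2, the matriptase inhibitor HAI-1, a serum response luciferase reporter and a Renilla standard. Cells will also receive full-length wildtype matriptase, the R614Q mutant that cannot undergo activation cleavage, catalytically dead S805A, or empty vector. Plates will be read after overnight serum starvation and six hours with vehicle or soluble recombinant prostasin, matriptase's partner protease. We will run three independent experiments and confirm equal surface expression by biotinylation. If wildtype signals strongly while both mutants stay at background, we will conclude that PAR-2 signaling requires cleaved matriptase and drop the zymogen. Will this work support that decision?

What would silence from R614Q actually tell me? It could reflect poor delivery to the membrane, but surface biotinylation covers that. Could prostasin or an endogenous protease produce the wildtype signal independently? Then empty vector and S805A should respond too. With Renilla normalization and three experiments, I would believe that cleavable, catalytically competent matriptase drives this reporter.

Does the zymogen get a fair chance, though? Matriptase zymogen has weak intrinsic activity, which is how it can initiate its own activation. Added prostasin converts wildtype into a far more active enzyme, while R614Q cannot receive that boost. Overexpressed HAI-1 further suppresses proteolysis. If wildtype gave a tenfold response and the zymogen were a hundredth as effective, a linear readout would put it at about 1.09 times background. It would look just like the dead mutant while still being an enzyme.

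Could so little activity matter in tissue? It could if it starts a cascade, since each protease molecule it activates can cleave many more substrates. In epithelia, matriptase and membrane-anchored prostasin promote each other's activation, concentrated together on the same surface. Supplying soluble prostasin does not recreate that arrangement and, if it is already active, bypasses the step where the zymogen could contribute. A drug selective for cleaved matriptase might therefore leave a continuing source of proteolysis untouched. The predicted result would appear whether or not that source matters, and one reporter says nothing about other substrates.

I am fairly confident this work cannot justify dropping the zymogen, although it would show that cleavage is needed for detectable PAR-2 signaling in this reconstituted system. Run it, but keep both targets until wildtype, R614Q and S805A have been compared at native levels in matriptase-deleted, disease-relevant epithelial cells retaining their own prostasin and inhibitors. Read out both PAR-2 signaling and the phenotype the drug should change. If wildtype restores them and R614Q still behaves like S805A, narrowing the program becomes defensible.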